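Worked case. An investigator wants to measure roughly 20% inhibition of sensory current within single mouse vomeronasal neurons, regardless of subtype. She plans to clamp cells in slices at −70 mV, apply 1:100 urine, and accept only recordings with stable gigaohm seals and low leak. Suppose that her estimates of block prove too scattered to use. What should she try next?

Poor recordings would ordinarily be blamed, but her acceptance criteria exclude them.

Scatter in a fractional measurement should prompt a look at its denominator. If the full response is only a few times the noise, even excellent technique cannot resolve a small part of it, and averaging helps only slowly.

Her denominator is 2–4 pA, and the sought change about 0.6 pA. Holding at −100 mV raises the response only to about 14 pA, so she could spend weeks on refinements for a modest gain.

She should change the stimulus to 10 nM 17β-estradiol 3,17-disulfate (E1050), staying at −70 mV. Responsive apical neurons give roughly 500 pA, for reasons not understood, making the change about 100 pA. Her effort now goes into screening, since about 12% of cells respond at most. As the evidence is narrow, she should confirm size and stability with repeated 5 s pulses, then measure block against each cell's own control.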